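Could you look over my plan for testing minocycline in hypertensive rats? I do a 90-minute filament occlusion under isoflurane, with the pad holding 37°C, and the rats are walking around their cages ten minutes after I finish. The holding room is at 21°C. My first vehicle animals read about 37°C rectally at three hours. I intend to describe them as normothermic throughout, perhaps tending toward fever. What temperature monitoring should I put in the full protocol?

Your three-hour reading probably comes after a substantial dip. Walking rats can still regulate temperature poorly, so I would expect even your vehicle animals to reach about 34.5°C some 45 minutes after waking. Fever is no safe counterweight. It can occur if ischemia reaches the hypothalamus, but this strain may sit at just 37–38°C even with warming.

My estimate rests on rats without stroke, so first run a few shams and stroke animals with implanted loggers sampling every five minutes. Put a thermometer beside the cages.

For the full experiment, rest half of each cage on a 37°C mat for about six hours. Keep recording to 24 hours, and warm for longer if anyone cools afterward. For each rat, extract the lowest temperature, when it occurred and the minutes spent under 36°C. Compare treatments, and also check that both are actually near 37°C.

Cooling is protective and might amplify minocycline's effect even if both groups cool alike. Claim normothermia only when the traces show it.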